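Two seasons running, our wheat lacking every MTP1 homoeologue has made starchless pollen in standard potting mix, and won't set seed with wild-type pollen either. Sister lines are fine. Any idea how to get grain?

Grow them on far less zinc. Without MTP1, wheat stem nodes cannot hold back surplus zinc, so even ordinary potting mix supplies enough to sterilise both anthers and carpels. A modest reduction can give healthy-looking plants but still no grain.

Start from seedlings, wash all compost off the roots, and transplant into equal volumes of washed sand and perlite, with sister lines alongside. Feed three times weekly until maturity with complete nutrients at pH 5.8 containing only 0.005 µM zinc sulphate, about a hundredth of normal. Use deionised water, avoid galvanised fittings and rubber, and raise zinc slightly only if young leaves show deficiency. The safe upper limit is uncertain and backgrounds may differ, so bag the ears and check just before anthesis that pollen stains black with iodine. If it stays starchless, measure anther zinc before changing the feed. Levels well above those of compost-grown sisters suggest continuing toxicity. If only female fertility returns, pollinate from a sister carrying one functional copy, though fewer than half the progeny may be null.

Meanwhile, secure the line by selfing plants that are null at all but one homoeologue and heterozygous there, which stay fertile in potting mix. Only 3 to 4% of their grain may be fully null instead of a quarter, so screen at least 30 seeds per null needed.

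If sterility persists with low anther zinc, check an independent allele combination or backcross, since a linked mutation could be responsible. Confirm too that your crossing technique sets seed on emasculated sisters.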